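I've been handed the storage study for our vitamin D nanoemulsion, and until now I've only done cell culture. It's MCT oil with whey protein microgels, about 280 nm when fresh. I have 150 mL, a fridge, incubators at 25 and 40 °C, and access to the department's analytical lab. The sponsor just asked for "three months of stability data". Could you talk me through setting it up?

I would store sealed vials at all three temperatures and test at day zero, two weeks, and one, two and three months. First, get the sponsor to approve a one-page plan covering intended storage, packaging, pass limits and whether formal ICH or GMP work is required. Reasonable starting limits are at least 90% of the initial vitamin D, size within 20% of its starting value with no clear broadening of the distribution, and no free oil.

Talk to the analytical lab before filling anything, because vitamin D can degrade while the emulsion looks perfect. You need an HPLC assay, usually at 265 nm, with extraction recovery checked on your emulsion. Ask how much sample it takes.

Mix the batch gently and use your aseptic technique to fill 36 small, sterile amber vials with 3 mL each, keeping headspace low and consistent. That gives three vials per temperature at each of the four later time points and uses 108 mL. Allow 12 mL for day zero and keep 30 mL for spares and microbial counts at the start and end. Ask whether it contains a preservative, since unpreserved whey can spoil within days when warm, and settle that before starting. Don't sterile-filter it, as a 0.22 µm membrane would remove droplets.

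At each time point, take unopened vials, let them reach room temperature and photograph them before mixing. Then invert gently and measure vitamin content, pH, and droplet size by dynamic light scattering, diluting about 100-fold in filtered buffer at the sample's pH. Record the polydispersity index (the spread of sizes), because a steady average alone does not rule out droplet growth. If it clearly rises, ask about analytical centrifugation, which separates droplets by size. Check a drop under your microscope too, since the sizing can miss a few large droplets. If HPLC time is tight, prioritise day zero, one month and three months.

Log the storage temperatures and plot each result against time, with vitamin D as a percentage of day zero. Failure at 40 °C alone need not mean a poor product, because that is a stress condition. Book all the analytical sessions now, especially the baseline, which you cannot recreate later.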